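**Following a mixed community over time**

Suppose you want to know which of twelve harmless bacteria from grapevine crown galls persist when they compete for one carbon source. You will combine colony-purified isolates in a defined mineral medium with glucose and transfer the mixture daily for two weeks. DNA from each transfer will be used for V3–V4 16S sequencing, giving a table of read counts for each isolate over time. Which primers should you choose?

Use the standard 341F/785R pair. Primer choice depends on what DNA is in the tube, and these cultures began as purified colonies and grow in a defined medium. They contain no grapevine DNA.

The choice would change if you were extracting the gall itself. There, standard primers amplify chloroplast and some mitochondrial rRNA genes, and the host takes nearly all the reads. Such tissue calls for a reverse primer whose last base mismatches chloroplast, with a terminal phosphorothioate bond or non-proofreading Taq to keep the mismatch from being removed. It also calls for a pilot, since laboratories get differing results.

In these cultures, that primer would have nothing to suppress, and its narrower coverage could only be a disadvantage.

Check that the standard pair matches your twelve isolates. Amplify every transfer under the same conditions, including the starting mixture and an extraction blank. Assign reads to the isolates' 16S sequences, and follow each isolate's share relative to its share at the start.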